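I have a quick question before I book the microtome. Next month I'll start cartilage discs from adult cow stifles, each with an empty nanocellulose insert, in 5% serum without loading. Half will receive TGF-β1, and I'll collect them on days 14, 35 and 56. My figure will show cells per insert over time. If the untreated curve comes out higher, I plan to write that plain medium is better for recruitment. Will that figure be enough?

Add a second panel showing surface erosion. Your untreated discs are likely to lead on both measures, so their apparent advantage may come with deteriorating cartilage. Outcomes differ among laboratories, so let your own slides settle whether this happens.

Fix reference discs on day zero. With treatment labels hidden, rate each counted section from 0 (smooth surface) to 3 (surface gone), and see whether counts follow erosion within each group and day. Plot both without adjustment, which could hide inhibition by TGF-β1. If controls are higher on both, write that they had more implant cells together with more erosion.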